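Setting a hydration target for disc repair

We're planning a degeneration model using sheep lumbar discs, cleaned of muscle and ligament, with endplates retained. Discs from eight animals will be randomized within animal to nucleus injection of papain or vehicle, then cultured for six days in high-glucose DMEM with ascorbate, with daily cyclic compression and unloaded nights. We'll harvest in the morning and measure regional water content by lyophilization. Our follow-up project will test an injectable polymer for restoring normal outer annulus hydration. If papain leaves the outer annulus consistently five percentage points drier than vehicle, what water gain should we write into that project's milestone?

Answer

Five points would be the natural milestone if the vehicle discs represent normal hydration, so it is worth tracing what each arm has been through. Randomizing within eight animals handles differences between sheep, and the vehicle injection accounts for the needle and added fluid. Lyophilization is a suitable measurement. Papain can remove some dry matter, but that alone would raise the water fraction, so it would not explain away your drier tissue. I would accept the difference between arms as real.

Morning harvest catches the discs after overnight recovery, near their daily maximum water content. Both arms share that timing, so it does not spoil the comparison. It does, though, raise the question of how much water the controls have taken up since dissection.

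That is the part I would worry about. Once muscle and ligament are stripped away, the outer annulus sits directly in medium with less external restraint. Ordinary DMEM is relatively dilute compared with the disc's native environment, and your nights are unloaded, whereas a resting sheep still compresses its discs through muscle and ligament tension. Retained endplates and daytime loading limit nucleus swelling, but protect the exposed periphery much less. After six days, the vehicle outer annulus could be substantially wetter than it was in the animal, although some labs find this swelling in cultured discs and others do not. Papain, by depleting proteoglycans, might simply reduce that swelling.

For illustration, if fresh tissue held 60 percent water, vehicle 68 and papain 63, a five-point gain would push an already overhydrated annulus further from normal. Your two cultured arms cannot distinguish that case from true dehydration.

I would leave the gain unspecified for now and define the milestone as returning to the fresh tissue range. Reserve one disc per sheep, balanced across lumbar levels, and sample the same outer region immediately, before any rinsing or soaking. The required gain is then fresh minus papain, and if that is zero or negative, this model offers no outer annulus water deficit to repair. I think control swelling is likely, though its size is uncertain.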